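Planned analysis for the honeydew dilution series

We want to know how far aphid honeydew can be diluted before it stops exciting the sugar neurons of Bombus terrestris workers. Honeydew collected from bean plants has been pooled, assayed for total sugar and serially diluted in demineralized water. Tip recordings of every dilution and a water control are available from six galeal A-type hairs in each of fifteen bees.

Only hairs 1–3, counted from the tip, will enter the analysis for each bee. Hairs 4–6 produce more water spikes, which are inseparable from sugar-neuron spikes. Because solutes suppress that firing, neither subtracting the control nor adding a position term removes it, and both could hide responses to dilute honeydew. The endpoint will be the weakest solution significantly exceeding water in a mixed model, with hair nested within bee and multiplicity correction. Evidence for this selection is limited and does not cover honeydew, so we will first check the water controls by position.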